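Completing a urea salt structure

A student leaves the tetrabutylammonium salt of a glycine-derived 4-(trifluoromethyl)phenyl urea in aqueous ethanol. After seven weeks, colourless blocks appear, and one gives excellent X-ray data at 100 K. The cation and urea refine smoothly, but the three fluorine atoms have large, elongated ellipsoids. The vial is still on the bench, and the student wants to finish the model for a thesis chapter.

During weeks in wet ethanol, such a CF₃ group can hydrolyse to COOH. Split, restrained fluorines would conceal this, so identify the group before modelling disorder. Delete the fluorines, refine, and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl; three about 106° apart, or a ring, suggest CF₃. Then examine the mother liquor and, separately, washed crystals by high-resolution negative electrospray mass spectrometry. Conversion lowers the mass by 23.998 Da. Evidence for this reaction is limited, so let these checks decide which compound you refine.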